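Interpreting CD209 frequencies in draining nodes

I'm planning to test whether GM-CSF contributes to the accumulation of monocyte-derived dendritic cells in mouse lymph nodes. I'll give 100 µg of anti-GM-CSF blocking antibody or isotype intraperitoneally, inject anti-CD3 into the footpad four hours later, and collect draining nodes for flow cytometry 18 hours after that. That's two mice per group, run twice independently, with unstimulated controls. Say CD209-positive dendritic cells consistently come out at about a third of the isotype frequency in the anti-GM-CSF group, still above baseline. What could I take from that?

Let's put three bars on the board: unstimulated, anti-CD3 with isotype, and anti-CD3 with blockade. The last two share the stimulus and antibody load, so their difference points to GM-CSF.

We might worry that GM-CSF released within tight cell contacts escapes the antibody. To conceal its involvement, that protected fraction would have to sustain nearly the whole response, yet we've lost two thirds of the frequency. Incomplete neutralisation would make us underestimate the contribution, so it affects only how we read the remainder.

We should also consider the denominator. For dilution alone to explain the result, blocking GM-CSF would have to triple the reference population within 18 hours while leaving CD209-positive cell numbers unchanged. That is implausible, since blockade should, if anything, reduce inflammatory cellularity. Counts per node would refine the size of the effect.

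We can therefore take this as evidence that GM-CSF contributes substantially to the accumulation of CD209-positive dendritic cells after anti-CD3. With four mice per condition, we should treat the threefold reduction as approximate. The residual rise could reflect either other signals or unblocked GM-CSF, so it doesn't establish a GM-CSF-independent pathway. The experiment also leaves open whether GM-CSF acts on recruitment, survival or acquisition of the CD209-positive phenotype, but none of that undermines the contribution you set out to test.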